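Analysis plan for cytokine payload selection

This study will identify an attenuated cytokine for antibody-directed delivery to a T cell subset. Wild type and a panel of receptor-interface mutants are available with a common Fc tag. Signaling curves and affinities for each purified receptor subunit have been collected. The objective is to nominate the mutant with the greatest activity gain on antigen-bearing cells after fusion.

The primary selection criterion will be loss of binding to cells with the complete receptor. Potency and subunit affinity will not determine rank, because a weak mutant that remains cell-bound is unlikely to benefit from antibody anchoring.

Flow titrations without the targeting antibody will initially span 10 pM to 1 µM, adjusted for wild-type saturation. Values will be corrected for receptor-negative background and confirmed on activated T cells. Mutants will advance if binding is strongly reduced and high-dose signaling persists.

Since this criterion has limited support, confined to IL-12, the endpoint will be directly measured rescue, defined as EC50(matched irrelevant fusion) / EC50(targeted fusion). Dilutions will bracket wild-type and untargeted mutant potency. Rescue must be absent on antigen-negative reporters and fall under antibody competition.

Cis activity will be assessed after 30 minutes in an equal mixture of labeled antigen-positive and unlabeled knockout activated T cells. The relevant phospho-STAT must exceed control-fusion levels only in positive cells. Bead-calibrated counts will establish whether reporter antigen-to-receptor ratios resemble those of the intended cells.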